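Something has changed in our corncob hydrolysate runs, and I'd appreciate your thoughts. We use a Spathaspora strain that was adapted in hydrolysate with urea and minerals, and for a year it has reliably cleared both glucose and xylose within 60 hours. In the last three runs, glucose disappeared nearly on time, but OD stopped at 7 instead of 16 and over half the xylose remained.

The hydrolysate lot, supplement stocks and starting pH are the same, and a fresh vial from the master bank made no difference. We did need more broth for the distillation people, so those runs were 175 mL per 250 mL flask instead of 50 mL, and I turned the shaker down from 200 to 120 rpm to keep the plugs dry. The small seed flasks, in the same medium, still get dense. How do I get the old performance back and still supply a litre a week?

Your cultures are almost certainly short of oxygen. Going from 50 to 175 mL and slowing the shaker will have cut oxygen transfer several fold. Spathaspora can ferment glucose with very little air, but needs some to build biomass, and xylose use in hydrolysate suffers badly without it. Your dense seed flasks show that the strain and medium are fine.

Go back to a 20% fill and 200 rpm, and get the volume from more or larger flasks. I'd run six 1 L flasks with 200 mL each, which gives 1.2 L per batch and allows for sampling and evaporation. The plugs should stay dry at that fill. Keep the same inoculum percentage and flask style, since adding baffles can supply enough air to cost you ethanol. Larger flasks aerate somewhat differently, so you may need to adjust the volume. The surest alternative is 22 to 24 of your original flasks at 50 mL, pooled at harvest, or two batches of twelve a week.

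On the next run, include one 250 mL flask with 50 mL as a reference, and measure OD, xylose and ethanol at 24, 48 and 60 hours. If the large flasks lag behind it, drop to 150 mL and use eight. If they grow well but make less ethanol, they have too much air, so try 250 mL. Should even the reference stall, check the plugs and replace any that have been splashed, because wet or crusted plugs pass air poorly.

If you have a benchtop fermenter, one 1.2 L batch would also do. Start around 0.1 to 0.2 vvm and 300 rpm with a cooled condenser, and expect a run or two of tuning.

Harvest as soon as the xylose is gone, because the yeast will then start consuming ethanol. Spin out the cells and keep the broth cold and closed until the distillation people want it.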